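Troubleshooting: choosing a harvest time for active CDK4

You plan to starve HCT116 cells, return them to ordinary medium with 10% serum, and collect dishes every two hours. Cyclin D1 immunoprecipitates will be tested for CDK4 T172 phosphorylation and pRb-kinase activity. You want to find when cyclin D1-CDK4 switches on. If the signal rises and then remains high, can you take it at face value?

Yes. Persistent activity in a cyclin D1 pull-down is misleading when it is used to judge whether palbociclib has worked. In restimulated HCT116 K7AS cells, that drug reduces T172 phosphorylation and activity in p21 pull-downs while cyclin D1 pull-downs retain them, as repeated but purely visual blot comparisons show. Such experiments call for both pull-downs, with the dose set by phospho-pRb in lysate.

Your dishes receive only medium and serum. There is no inhibitor effect to overlook, and the cyclin D1 antibody collects the very complexes you are asking about.

Use equal protein input at every time point, with starved cells as the baseline and control IgG for background. Keep the kinase reaction within its linear range so that saturation does not create a false plateau. Blot for recovered CDK4 as well, since serum can increase the amount of complex along with its phosphorylation.

Proceed with the cyclin D1 pull-down alone. Read a sustained signal as sustained activation, and harvest at the earliest time when phosphorylation and activity are clearly above baseline.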